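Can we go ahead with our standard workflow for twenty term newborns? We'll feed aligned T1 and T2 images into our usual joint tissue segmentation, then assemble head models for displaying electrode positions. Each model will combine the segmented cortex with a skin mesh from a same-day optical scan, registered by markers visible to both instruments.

Two contrasts entering a newborn head model made me pause, since an image that shows a border badly can corrupt a shared estimate of it. That is probably how T2 worsens Betsurf's outer scalp, for which simple T1 thresholding is the better starting point.

But T2 has to take part in locating the skin to do that harm. Your skin mesh is measured optically, and its alignment comes from markers, so no MRI scalp fit is involved. The T2 is there to help distinguish brain tissues, which it does well in newborns.

Go ahead as written. Segment with both images, register the optical mesh, and plot your electrodes.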